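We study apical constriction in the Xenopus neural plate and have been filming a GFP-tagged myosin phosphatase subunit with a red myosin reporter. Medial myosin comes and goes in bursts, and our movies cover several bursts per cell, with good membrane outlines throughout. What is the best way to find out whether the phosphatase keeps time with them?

Most people would first average GFP over each apical surface. However, in fly follicle cells phosphatase relocates toward myosin within the plane, so such averages cancel its rise against its fall elsewhere.

Frog cells may differ, so test both scales. Use time-averaged myosin alone to position a small region inside the medial hotspot, holding it fixed within the cell unless pulses travel. Cross-correlate the bleach-corrected channels there, then repeat for the entire apex. A purely local rhythm suggests relocation, while rhythms in both suggest recruitment. Check with an inert fluorophore that constriction alone doesn't produce the signal.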